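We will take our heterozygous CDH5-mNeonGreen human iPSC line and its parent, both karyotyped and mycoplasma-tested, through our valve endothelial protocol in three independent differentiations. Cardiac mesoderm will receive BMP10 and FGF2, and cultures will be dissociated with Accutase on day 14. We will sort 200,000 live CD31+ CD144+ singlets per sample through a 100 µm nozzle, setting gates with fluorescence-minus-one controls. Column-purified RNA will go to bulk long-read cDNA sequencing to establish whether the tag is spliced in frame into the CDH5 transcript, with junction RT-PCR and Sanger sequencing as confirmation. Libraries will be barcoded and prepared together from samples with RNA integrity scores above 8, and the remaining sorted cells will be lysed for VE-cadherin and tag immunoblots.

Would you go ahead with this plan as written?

The material comfortably matches the question. At roughly 5 to 10 pg per cell, 200,000 cells contain 1 to 2 µg of RNA, so even poor recovery after sorting should support an amplified long-read cDNA library. CDH5 is abundant in endothelium. At a few hundred transcripts per million, a few million reads should give hundreds of CDH5 reads or more per sample, with up to about half from the tagged allele.

The tag adds about 0.7 kb to a transcript of roughly 4 kb, so length bias could favour the untagged allele, and some reads will stop short of the junction. That might distort an allelic ratio, but it is unlikely to conceal how the tag is spliced. Read errors could mimic frameshifts individually, which consensus and Sanger sequencing will resolve. A misspliced product could be underrepresented through decay, but plentiful correct reads and a fusion band about 27 kDa above native VE-cadherin would still establish that the intended product is made.

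Sorting on CD144 might seem to select for a working tag, but the untagged allele can supply the surface antigen, so cells with a faulty fusion should still be collected. Accutase may reduce CD144 staining somewhat, which mainly threatens yield, and the parent provides a comparison. Residual genomic DNA is distinguishable by its introns. Whether the cells are fully valve-like has little bearing on this junction. The number left for blotting is the least certain quantity, though around 100,000 cells should ordinarily provide a lane's worth of so abundant a protein.

Yes, I would go ahead as written.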